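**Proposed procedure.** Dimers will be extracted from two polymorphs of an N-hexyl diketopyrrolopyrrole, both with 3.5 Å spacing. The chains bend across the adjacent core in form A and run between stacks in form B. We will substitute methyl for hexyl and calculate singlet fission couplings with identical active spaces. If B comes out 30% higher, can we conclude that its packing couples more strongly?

**Reviewer's comments.** The same simplification removes an intermolecular contact from only one side of this comparison. Errors need not cancel in that case, because a group with little effect on its own chromophore may still influence one that it touches.

Form A loses that contact. In perylenediimides, overlying chains can strengthen or weaken coupling, sometimes about twofold, probably by their closeness to the core. For this dye that is only a suspicion, but a smaller effect could erase B's lead.

Before drawing the conclusion, test the chains' effect on the coupling itself:

1. Identify the chain atoms near the partner's core.
2. Retain the chain through those atoms, using at least ethyl and preserving the crystal geometry.
3. Compare with full hexyl at one affordable level, extending the cap until the couplings agree.
4. Favour B only if its lead clearly exceeds the remaining discrepancy.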